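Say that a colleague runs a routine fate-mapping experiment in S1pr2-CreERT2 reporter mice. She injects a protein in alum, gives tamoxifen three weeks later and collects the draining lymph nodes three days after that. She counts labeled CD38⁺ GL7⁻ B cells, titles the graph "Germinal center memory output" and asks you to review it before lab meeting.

Her title claims too much. Activated B cells also acquire this label, and even with such late tamoxifen, as much as half of labeled memory has divided little recently and may have another origin.

Since laboratories get different results, she should examine her own cells. Mostly switched or CD80⁺ PD-L2⁺ memory, with few labeled activated cells, would probably justify the title. Failing that, she should sequence labeled IgD⁺ memory. If many antibodies are near germline, she should repeat the count with a division reporter, keeping highly divided cells, or count IgM⁻ IgD⁻ cells and retitle the graph "Switched memory output".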